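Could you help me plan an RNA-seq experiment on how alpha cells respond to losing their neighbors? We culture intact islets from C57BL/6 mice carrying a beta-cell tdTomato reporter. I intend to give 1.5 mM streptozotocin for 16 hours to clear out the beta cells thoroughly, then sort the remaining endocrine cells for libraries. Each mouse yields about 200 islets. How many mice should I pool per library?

Settle the dose before ordering mice. Despite GLUT2-mediated uptake, 1.5 mM will probably kill nearly everything, including your alpha cells. Selective loss is expected near 1 mM, though evidence is limited.

Pilot vehicle, 0.5, 1.0 and 1.5 mM for 16 hours. Pool shed cells with dispersed islets and run flow cytometry with a viability dye. Express living tdTomato-positive and tdTomato-negative cells as percentages of all cells, dead included, then divide each by its vehicle value. Choose a dose that lowers beta survival while non-beta survival stays near one. Calculate mouse numbers from the alpha-cell yield at that dose.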